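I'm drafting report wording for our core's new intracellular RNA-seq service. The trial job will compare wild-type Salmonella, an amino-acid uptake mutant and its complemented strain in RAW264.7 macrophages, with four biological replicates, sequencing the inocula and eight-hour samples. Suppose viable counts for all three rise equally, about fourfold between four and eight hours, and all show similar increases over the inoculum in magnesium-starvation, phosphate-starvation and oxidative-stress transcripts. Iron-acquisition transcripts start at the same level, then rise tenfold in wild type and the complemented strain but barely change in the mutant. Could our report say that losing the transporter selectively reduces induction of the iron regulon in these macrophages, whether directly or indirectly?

To compare intracellular transcriptomes between strains, we need the bacteria to be in broadly comparable condition and surroundings. An amino-acid uptake mutant could easily break that requirement, because a starved or dying population needs little iron and may mount few responses of any kind. Here, though, all three strains increase about fourfold over the four hours before sampling. Viable counts measure net growth, but two net doublings in each strain leave little room for a stalled mutant.

Could the mutant be in a different compartment, or simply unable to respond? We would then expect the magnesium, phosphate and oxidative-stress responses to differ too. They rise similarly, which argues against both explanations and gives us the comparison we need for the word "selectively". Those same responses make poor bacterial read recovery or a global normalization error an implausible source of a tenfold gap confined to iron genes.

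Next we look at the denominator. A mutant already iron-starved in the inoculum could show little further induction despite high expression, but the iron transcripts start at the same level. A second-site mutation or a polar effect is answered by complementation, which restores the full response.

We should also consider the host. RAW264.7 cells lack functional Nramp1, which affects metal availability in the vacuole, so the result might differ in other macrophages. However, all three strains face the same host, the wild type plainly induces its iron genes there, and our sentence is restricted to these cells. Finally, the mutant might need less iron, encounter more of it or sense it differently. Each would be a consequence of losing the transporter, and "directly or indirectly" covers them all.

With that pattern across the four replicates, we run little risk of overstating the result. We can report that losing the transporter selectively reduces induction of the iron regulon in these macrophages at eight hours, whether directly or indirectly.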